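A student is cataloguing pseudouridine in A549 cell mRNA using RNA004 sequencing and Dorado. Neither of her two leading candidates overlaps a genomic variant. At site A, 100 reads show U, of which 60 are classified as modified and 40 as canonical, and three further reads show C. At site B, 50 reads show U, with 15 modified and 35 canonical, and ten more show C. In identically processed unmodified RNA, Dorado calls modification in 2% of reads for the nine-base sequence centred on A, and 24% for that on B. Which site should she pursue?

Question 1. Does the scarcity of C calls count against A?

It does not. U-to-C errors revealed pseudouridine under RNA002, but RNA004 basecalling largely removes them. Even a 10% mismatch requirement can reject a fully modified position, and here it would favour B over A.

Question 2. How should she score the two sites?

She should divide modified reads by valid reads, meaning reference-matching reads classified as modified or canonical, and subtract the 9-mer's false-positive rate. C calls stay out because they can arise from variants or mismapping. Both sites exceed the minimum of 20 valid reads. A scores 60/100 − 0.02 = 58%, which clears the 20% cutoff. B scores 15/50 − 0.24 = 6%, so its call is mostly background. She should pursue A.

Question 3. Can she report A with high confidence?

She first needs independent support, such as chemical mapping in A549 cells. Agreement between replicates is insufficient. Because findings differ among laboratories, she should also test the scoring on modified and unmodified oligonucleotides matching A's context.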